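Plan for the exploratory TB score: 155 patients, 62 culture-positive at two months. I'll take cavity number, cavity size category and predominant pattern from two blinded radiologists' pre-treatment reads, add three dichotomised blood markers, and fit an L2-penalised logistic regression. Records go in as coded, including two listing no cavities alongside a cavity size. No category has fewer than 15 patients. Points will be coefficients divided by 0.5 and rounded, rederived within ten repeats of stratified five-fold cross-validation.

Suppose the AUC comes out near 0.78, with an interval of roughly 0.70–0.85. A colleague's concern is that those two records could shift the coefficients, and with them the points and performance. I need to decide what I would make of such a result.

Penalised logistic regression pools information across patients and shrinks poorly supported coefficients. Individual records have most influence when they carry extreme predictor values or make up much of a tiny category. Neither applies here: zero cavities is an ordinary value, the other predictors are categorical, and every category has at least 15 patients.

The two records are 1.3% of the sample, so any coefficient shift should be small beside its sampling error. A coefficient near a rounding boundary could move by one point, but that already happens between folds, and rederiving the points within cross-validation builds it into the performance estimate. Recoding one cavity field in two patients would probably move the AUC by roughly 0.01 or less, against an interval 0.15 wide. The records can stay as coded, with the inconsistency noted in the methods.

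I would read 0.78 as moderate, internally validated discrimination for two-month culture positivity: a positive patient outranks a negative one about 78% of the time, counting ties as half. That justifies taking the score to an independent cohort.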